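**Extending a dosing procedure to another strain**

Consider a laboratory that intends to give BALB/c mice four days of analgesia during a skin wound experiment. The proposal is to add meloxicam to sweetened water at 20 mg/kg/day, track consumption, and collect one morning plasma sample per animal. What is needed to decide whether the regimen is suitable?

Morning sampling can make uneven exposure look satisfactory. Healthy C57BL/6J mice on this dose start the day within or above the estimated therapeutic range, yet are below it toward lights-off. The range is extrapolated from cats and dogs, so the effect on pain is unresolved. Five days of treatment also inflames their stomach and small intestine and makes some, chiefly females, severely ill. Whether wounded BALB/c mice fare better is unknown.

Begin with a steadier drug, such as carprofen. Record body weights daily and, after day one, assay plasma from a few animals of each sex as the dark and light phases end. Revise the regimen if evening levels are low or weight falls markedly. Steadier exposure does not guarantee better analgesia, so score wound pain and provide rescue treatment. Inspect the gut even when weights hold.

Avoid substituting serial meloxicam injections, which can ulcerate the stomach or kill at 10–20 mg/kg. This laboratory should pilot carprofen in its own strain and adopt it only if it passes these checks.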